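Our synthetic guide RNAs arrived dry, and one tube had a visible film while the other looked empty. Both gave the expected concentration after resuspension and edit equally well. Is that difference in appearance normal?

Yes, that's normal. A few nanomoles of guide RNA is only tens to a couple of hundred micrograms, and it can dry as a visible film or an almost invisible layer, depending on how it spreads and on residual salt. The expected concentration and equal editing tell you both tubes are fine.

- Store them in small aliquots at −80 °C to limit freezing and thawing.
- Spin future tubes before opening, since dry material can come loose in shipping, and resuspend according to the stated amount even if they look empty.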